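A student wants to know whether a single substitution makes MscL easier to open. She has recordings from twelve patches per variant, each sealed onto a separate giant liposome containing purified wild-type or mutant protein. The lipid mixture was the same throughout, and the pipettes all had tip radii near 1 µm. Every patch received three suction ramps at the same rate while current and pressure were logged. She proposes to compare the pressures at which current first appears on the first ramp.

Begin with what the channel senses. MscL opens in response to bilayer tension, so pressure is a useful measure only insofar as it sets that tension.

On a living cell, the cytoskeleton probably bears some of the initial load. Early ramps can then give small, partial responses at similar pressures for different variants, and suction must be repeated until full responses appear. These liposomes, however, contain only lipid and purified channel. With no cytoskeleton to loosen, the bilayer takes the load from the outset, and the student's first ramps will serve.

To relate pressure to tension, treat the patch as a hemisphere of radius r. Suction P exerts a force πr²P, balanced by a tension T acting around the circumference:

2πrT = πr²P, so T = rP/2.

Adhesion to the glass contributes a resting tension γ of roughly 1.6–3.7 mN/m, giving the estimate:

τ = γ + rP/2.

A channel that first opens at tension τ₀ therefore has a threshold pressure of P₀ = 2(τ₀ − γ)/r. Matching lipids and pipettes keeps γ and r similar, so a lower opening pressure indicates a lower opening tension. The analysis follows directly.

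1. Discard recordings in which the current fails to return to baseline, since a leak can imitate opening.
2. On each first ramp, read the measured pressure at the first evoked current.
3. Average these values for each variant, counting each liposome once.
4. Report the difference between the means with its confidence interval.
5. Convert it using Δτ = rΔP/2 and 1 mmHg = 133 Pa. Adhesion cancels, and at r = 1 µm each 10 mmHg corresponds to about 0.67 mN/m.

The converted value is approximate because tip radius stands in for the patch's true curvature. Her pressure comparison can go ahead as proposed.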